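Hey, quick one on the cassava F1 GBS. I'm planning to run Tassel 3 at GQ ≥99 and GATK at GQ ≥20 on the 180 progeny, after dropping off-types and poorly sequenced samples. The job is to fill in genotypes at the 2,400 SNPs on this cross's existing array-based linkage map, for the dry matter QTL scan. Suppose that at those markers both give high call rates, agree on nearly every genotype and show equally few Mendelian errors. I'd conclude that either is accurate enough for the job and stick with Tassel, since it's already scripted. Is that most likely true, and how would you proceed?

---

The first thing I'd ask is whether the two pipelines could agree and both be wrong, since they see the same reads. Cassava is highly heterozygous, and the obvious shared mistake is calling a heterozygote homozygous because only one allele was sampled. But high call rates after your quality filters suggest decent depth. Also, wherever one parent is heterozygous and the other homozygous, random dropout would produce an impossible homozygote about half the time, so low Mendelian error counts argue against much of it.

A subtler possibility comes from the plants themselves: a polymorphic restriction site can keep one haplotype out of the library at any depth. Some of those calls would look legal, but many affected markers would show impossible genotypes or distorted segregation. With 2,400 mapped SNPs across 18 chromosomes, and only a few crossovers per chromosome in each offspring, the occasional bad marker has plenty of informative neighbours. You also aren't estimating marker order from these calls, which is where scattered errors do the most damage.

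Then there are the different thresholds. GQ isn't calibrated identically across callers, so 99 versus 20 says little about which is better, and the resulting genotypes are the fair comparison. The stricter-looking cutoff could selectively discard one genotype class, but high call rates leave little room for that. Differences in SNP discovery elsewhere in the genome don't affect your fixed marker set, and you are already removing off-types and weak samples.

So yes, if the comparison comes out as you describe, it is very likely that either is accurate enough. I'd keep Tassel, place its calls on the existing map, and run the dry matter scan as usual.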